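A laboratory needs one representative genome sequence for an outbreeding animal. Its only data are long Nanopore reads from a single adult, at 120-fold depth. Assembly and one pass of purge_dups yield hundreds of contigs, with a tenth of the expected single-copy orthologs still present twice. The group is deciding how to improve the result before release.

**1. Why would further purging leave the assembly fragmented?**

Where the parental chromosomes differ greatly, the assembler meets two paths and ends the contig. Purging deletes the spare allelic copy, called a haplotig, but the break stays. Withholding that copy's reads lets a new assembly run through.

**2. How is that done?**

Let retained contigs and flagged haplotigs compete for reads in a LAST alignment followed by last-split. Exclude reads won by haplotigs, retain the remainder including unmapped reads, and restart Flye. Continue flagging, filtering and assembling until purge_dups reports no haplotigs. Set new depth cutoffs on every pass, since correctly filtered regions will drop to about 60-fold.

**3. Should the group release the final iteration?**

It should do so only if that iteration offers the best balance of long contigs and few duplicated orthologs. An earlier one may be better, and any that loses appreciable BUSCO completeness is disqualified. Support for the technique is thin, so the group should verify that its choice beats the singly purged version before polishing it.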